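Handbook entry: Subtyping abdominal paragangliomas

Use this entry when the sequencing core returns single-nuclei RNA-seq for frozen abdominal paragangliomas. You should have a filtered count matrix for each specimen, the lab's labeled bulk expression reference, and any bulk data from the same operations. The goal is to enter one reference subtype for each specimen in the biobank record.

1. Select neoplastic nuclei by markers and inferred copy number, because normal cells, including sustentacular cells, can pull a specimen away from its subtype.
2. Sum only their raw counts for the primary profile. Although the reference is whole tissue, pooling every nucleus does not reliably recreate it.
3. Normalize to the reference and correct platform effects so that profiles are comparable, then project and record the neighbors' subtype.
4. Check this profile and an all-nuclei version against matched bulk data, because other labs have had mixed results.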